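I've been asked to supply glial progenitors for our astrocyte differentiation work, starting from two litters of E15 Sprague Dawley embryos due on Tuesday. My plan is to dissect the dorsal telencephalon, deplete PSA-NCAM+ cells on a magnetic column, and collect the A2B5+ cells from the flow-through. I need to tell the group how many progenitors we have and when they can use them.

I can't report Tuesday's count as progenitors. Some neurons in this tissue carry A2B5, so I should expect about three quarters of the sorted cells to be βIII-tubulin+. A second column would just capture them again.

What I need is a week of selective culture. These neurons survive poorly in bFGF medium, whereas substituting PDGF-AA preserves them. I'll plate on fibronectin/laminin in DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF, and passage twice over seven days. The following Tuesday I'll stain an aliquot, expecting no detectable βIII-tubulin, then count the cells and hand them over.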